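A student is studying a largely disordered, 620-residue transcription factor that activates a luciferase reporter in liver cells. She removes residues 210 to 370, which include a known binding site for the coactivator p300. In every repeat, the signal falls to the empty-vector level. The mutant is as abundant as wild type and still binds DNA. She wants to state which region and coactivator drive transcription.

**What can she conclude now?**

She can say only that the mutant is inactive. Removing 161 residues can disable an intact neighboring element, and neither normal abundance nor DNA binding excludes that.

**How should she locate the activity?**

She should cover the interval and both flanks with gapless deletions of 10 to 25 residues, and truncate one isoform from both ends to find the smallest active fragment. Retained activity is (mutant − empty vector)/(wild type − empty vector), measured within one experiment. An inactivating deletion inside the interval supports her assignment. If only a flanking deletion inactivates, and a fragment containing that flank works without the interval, the activity belongs to the flank.

**If one small deletion silences the reporter, can she name the coactivator?**

She first needs scrambled or unrelated replacements of equal length, tested separately for each activity. If they work, the segment probably provides spacing. If they fail, its sequence probably matters. She can then compare candidate binding sites with her map and disrupt several different contacts. Transcription that survives confirmed loss of p300 binding argues against p300.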